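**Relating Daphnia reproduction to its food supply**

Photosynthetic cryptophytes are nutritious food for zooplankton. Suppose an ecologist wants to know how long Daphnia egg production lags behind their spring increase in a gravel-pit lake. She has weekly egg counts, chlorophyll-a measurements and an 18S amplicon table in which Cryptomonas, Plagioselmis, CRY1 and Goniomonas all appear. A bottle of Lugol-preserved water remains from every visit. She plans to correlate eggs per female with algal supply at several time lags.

The lag depends on dating the food peak correctly, so the food curve should come from cells seen to contain chloroplasts. Deleting the heterotrophs CRY1 and Goniomonas from the reads is insufficient. Other cryptophytes without plastids can be abundant and are apparently assigned to photosynthetic genera. If they peak before the algae, Daphnia will seem to respond more slowly than it does.

1. Settle a known volume from each bottle, and count and measure only chloroplast-bearing cryptophytes.
2. For each taxon, multiply cells per milliliter by mean cell volume. Sum the products to obtain biovolume.
3. Run the lag analysis on this biovolume series.
4. Plot reads and chlorophyll-a separately for comparison.

No constant factor can repair the reads, because the fraction of cells with plastids shifts through the season.

The evidence for these hidden cells is narrow, and their taxonomic placement is inferred. To check locally, look for read peaks without matching plastid-bearing cells or pigment. These suggest heterotrophs, although gene copy number and changes in other taxa can also produce them.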